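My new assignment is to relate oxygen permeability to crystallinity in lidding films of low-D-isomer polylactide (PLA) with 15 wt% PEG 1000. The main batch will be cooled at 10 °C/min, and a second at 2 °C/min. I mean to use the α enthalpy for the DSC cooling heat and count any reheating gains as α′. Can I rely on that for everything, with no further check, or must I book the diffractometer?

For the form produced by cooling the main batch, yes. This composition crystallizes as α at 10 °C/min, and diffraction supports that. I should expect a cooling peak below 100 °C and an exotherm just ahead of melting, and neither should change my mind. Reading them as α′ would make the crystallinity around 1.3 times its proper value and shift that batch along my permeability plot.

I can't claim the same for 2 °C/min. A different rate needs an X-ray check, as would a different grade or plasticizer. So this is my procedure.

First, I'll run each cooling program and take the specimen out before any reheating. Including the main batch costs little and confirms that my resin behaves as expected.

Second, I'll record room-temperature patterns and compare the (110)/(200) and (203) positions with two neat PLA references, crystallized near 140 °C for α and near 85 °C for α′.

Third, I'll integrate each cooling trace from the melt to T (°C), against the extrapolated melt baseline, and divide by 0.85 to get the heat Q per gram of PLA.

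Fourth, I'll divide Q by the enthalpy of the matching form. In J/g, that is Δhα = 45.7 + 0.74T − 0.0011T² or Δhα′ = 20.9 + 0.74T − 0.0011T². A mixed or doubtful pattern means I plot the interval between the two answers.

Fifth, I'll handle reheating on its own. The exotherm probably comes from a little α′ that grows during heating and then converts to α. For a film that cooled to α, I can keep Xα fixed and estimate Xα′ = [Q(T) − XαΔhα(T)]/Δhα′(T) up to the exotherm, with Q(T) now taken from the heating trace. Nobody has shown how accurate those amounts are, and my permeation films won't be reheated anyway.

I'll use α for the main batch, book diffraction before calculating the slower one, and plot permeability against cooling crystallinity only.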